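A clean dose-response curve from cultured heartworm larvae is easily misread as the sensitivity of the parasite in its host. Larvae that develop in animals can require far more drug for paralysis, probably because the cultured ones, though lively, are stunted. Precise measurements can thus describe a weakness peculiar to laboratory rearing.

**Worked case**

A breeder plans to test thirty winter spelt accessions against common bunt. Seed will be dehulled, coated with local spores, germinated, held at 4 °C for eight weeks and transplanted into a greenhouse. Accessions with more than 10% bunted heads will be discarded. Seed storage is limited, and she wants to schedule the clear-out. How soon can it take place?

The date depends on whether artificially raised plants can speak for a crop, and such stand-ins often succumb too readily. The spelt is in the position of the cultured larvae, so an early clear-out might destroy useful resistance.

In bread wheat, the 10% field cutoff rejects too many lines when applied after prolonged chilling and indoor growth, probably because cold weakens certain resistances. Spelt may behave likewise. Unlike a drug series, the test cannot be repaired by extending a range, and genes differ too much for one correction factor.

She should schedule two autumn sowings with the same spore batch, each with at least two randomized blocks and a susceptible check. Indoor failures stay in storage as unconfirmed. Discarding follows the second field harvest, and covers only accessions that exceeded 10% in both years.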